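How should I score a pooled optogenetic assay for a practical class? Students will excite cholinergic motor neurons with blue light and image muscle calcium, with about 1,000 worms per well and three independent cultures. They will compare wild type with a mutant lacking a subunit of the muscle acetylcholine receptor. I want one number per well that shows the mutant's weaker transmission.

**Best answer:** You would be reading a synapse through its downstream output, which misleads whenever a remnant of input can still produce the whole response. In this assay, vesicle-loading and priming mutants can give normal peaks, probably because their muscle grows more excitable. Their defect shows as earlier fatigue over two minutes of light.

For that trouble to arise, though, the muscle must be able to answer its reduced input in full. Your mutant's fault lies in the receptor itself, and receptor defects give smaller responses in this assay. The ordinary measure will therefore serve.

Use peak ΔF/F₀. Record a baseline, illuminate until the signal has crested, and subtract the blue-light offset as usual. Wild-type pools should reach about 10% within 20 seconds. Have the students compare mean peaks across the three cultures, expecting a lower value in the mutant.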